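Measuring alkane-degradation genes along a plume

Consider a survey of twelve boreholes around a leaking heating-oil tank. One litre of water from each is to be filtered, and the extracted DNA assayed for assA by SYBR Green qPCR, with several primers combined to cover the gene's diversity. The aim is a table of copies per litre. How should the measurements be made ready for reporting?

First establish presence with clean blanks, a correctly sized band and a matching Sanger read. Then establish composition, because the dye measures every double-stranded product. An assA assay can pass those first checks even when most clusters from its reamplified product cannot be confirmed as target.

1. Take the original qPCR products from one high-count and one uncontaminated borehole. The latter provides a baseline, but may hold real assA and is no specificity control.
2. Clone both without further PCR, and Sanger-sequence about 20 clones each.
3. Run nucleotide and protein searches against a general database. Read the annotations, as a strong hit may be another gene.
4. Calculate the target, clearly unrelated and unmatched fractions. Count every clone, since the fraction of distinct sequence types does not measure inflation.

A mostly target product with no extra bands justifies keeping the counts. Many unrelated clones indicate probable inflation, so try redesigning the primers, then retest specificity and coverage. Until the product proves mostly target, tabulate apparent copies per litre, state that they may be inflated, and make no claim that they are conservative.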